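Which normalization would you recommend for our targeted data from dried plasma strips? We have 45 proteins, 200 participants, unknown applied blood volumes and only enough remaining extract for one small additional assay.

I'd normalize to a set of stable proteins within your panel and spend the remaining extract on total protein as an independent check. Assuming this is mass spectrometry, first take ratios to your heavy standards, which correct analytical variation but not plasma volume.

Choose five to ten well-measured proteins that move together across samples and have no expected link to your outcome, avoiding acute-phase and red cell proteins. On the log2 scale, center each on its median across participants, take each sample's median across those references, and subtract it from all 45 values. Then correct any batch effects, checking the result against pooled QCs.

For total protein, run a micro BCA in duplicate with a blank strip extract, or use a compatible assay if your buffer contains reducing agent. It should correlate with your normalization factors, unless you already digested equal protein amounts. Flag pink extracts, because hemoglobin inflates the result.

If you have no credible references, probabilistic quotient normalization across all 45 works when most are unchanged. If the panel is largely disease-responsive, use total protein itself. Sodium is the better extra assay if you need approximate concentrations, provided your buffer and strips contribute little.

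Fix the method before testing outcomes, check whether the factors differ between groups, and report relative abundances, with a second normalization as a sensitivity analysis.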